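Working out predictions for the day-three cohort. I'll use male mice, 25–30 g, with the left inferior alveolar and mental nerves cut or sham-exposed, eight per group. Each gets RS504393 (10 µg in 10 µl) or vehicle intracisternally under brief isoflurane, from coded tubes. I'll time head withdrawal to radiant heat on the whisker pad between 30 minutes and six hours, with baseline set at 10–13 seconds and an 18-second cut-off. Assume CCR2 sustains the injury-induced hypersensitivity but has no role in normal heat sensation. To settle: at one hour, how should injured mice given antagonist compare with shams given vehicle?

The whisker pad is supplied by the infraorbital nerve, which stays intact, so I expect the injury to shorten withdrawal latency there by sensitising neighbouring pathways. Both groups share the surgical exposure, injection and brief isoflurane, whose effects should be largely gone by an hour.

What does not cancel is the antagonist itself. Could it slow head movement and imitate relief? It would need to add several seconds to a simple withdrawal, implying appreciable sedation or weakness. I have no particular reason to expect that from CCR2 blockade, and antagonist-treated shams would expose it through longer latencies, with room to see this below the 18-second cut-off.

I also wonder whether blockade will be sufficient. Ten micrograms is roughly 20 nmol, delivered into a few tens of microlitres of cerebrospinal fluid beside the trigeminal nucleus. Even allowing for clearance and limited tissue penetration, substantial blockade at one hour is plausible, although incomplete access could leave a small deficit.

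On the stated assumption, I predict that injured mice given antagonist will be close to vehicle-treated shams at one hour, at roughly 10–13 seconds, without overshooting them. Injured mice given vehicle should withdraw clearly sooner, and shams given antagonist should be unchanged.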